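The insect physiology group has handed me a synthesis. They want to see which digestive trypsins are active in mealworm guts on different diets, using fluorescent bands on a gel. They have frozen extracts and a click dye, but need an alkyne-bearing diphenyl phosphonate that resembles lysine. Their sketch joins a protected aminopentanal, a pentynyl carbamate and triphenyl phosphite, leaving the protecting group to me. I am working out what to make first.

I would normally reach for Boc, but one lets this aldehyde cyclise and two still leave me with at most about 5% from the Lewis acid step. I should make 5-azidopentanal instead and expect something like 60–70%. That estimate is thinly supported and excludes the reduction, so I will rehearse both steps before promising an amount.

Dess-Martin oxidation of 5-azidopentan-1-ol supplies the aldehyde. The alcohol must be washed free of inorganic azide before seeing dichloromethane, acid or copper. Both compounds could explode, which means small quantities, a shield and no distillation.

Since my phosphite is triphenyl, I will condense with catalytic copper(II) triflate in dichloromethane at room temperature for 16 hours. Azide and alkyne can coexist there provided I add no reductant. About three days with polymer-supported triphenylphosphine in THF, with water to finish the Staudinger reaction, should release the amine. After filtering, I will check infrared, NMR and mass spectra.

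The group will also need inhibitor-pretreated lanes, plus progress curves and jump dilution before calling the binding irreversible.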